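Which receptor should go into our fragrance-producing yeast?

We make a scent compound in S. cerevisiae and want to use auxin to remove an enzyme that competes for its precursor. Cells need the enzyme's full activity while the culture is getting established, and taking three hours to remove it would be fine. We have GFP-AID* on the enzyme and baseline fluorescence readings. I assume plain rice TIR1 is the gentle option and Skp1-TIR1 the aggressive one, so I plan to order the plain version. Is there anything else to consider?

Start with Skp1-TIR1, because in budding yeast it tends to be the gentler receptor, despite the assembly logic and its behaviour in fission yeast. At moderate expression, plain TIR1 acts faster but can strip away roughly a third of a target before you add auxin. The fusion largely spares that baseline and needs two to three hours, which you have. The evidence is limited to reporters, so check your enzyme: calculate leak = 1 − F(receptor)/F(no receptor) from background-subtracted, auxin-free readings of identically tagged strains, then confirm depletion by your deadline.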